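Read quickly, a gene list from fly cells sorted on the breathless airway reporter looks like a list of airway genes. Many belong elsewhere, because the reporter also marks other embryonic tissues and the sorter takes every bright cell.

Fluorescence from QUMA-1 invites a similar slip. This dye reports four-stranded RNA in human cells, but in fixed malaria parasites DNA supplies much of the light. Either way, a signal with several sources is booked to just one.

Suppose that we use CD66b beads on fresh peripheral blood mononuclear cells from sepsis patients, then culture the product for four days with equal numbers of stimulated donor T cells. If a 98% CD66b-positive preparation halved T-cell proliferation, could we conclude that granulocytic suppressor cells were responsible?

A function is being assigned to a lineage on the strength of one label. When lineages share that label, the expected one receives credit for everyone's work. Here suppression stands where the gene list and fluorescence stood, and the granulocytes' role could be exaggerated.

We could conclude only that the preparation suppresses. In sepsis, CD66b beads can capture CD66b-low CD14⁺CD15⁻ monocytic cells beside the CD66b-high granulocytes, and the 98% includes both. When low in HLA-DR, these monocytic cells themselves resemble suppressor cells. Stain every product for CD66b, CD14, CD15 and HLA-DR, and report its composition. Then sort CD66b-high CD14⁻ cells and repeat the assay, calling them granulocytic suppressor cells only if they inhibit proliferation on their own.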